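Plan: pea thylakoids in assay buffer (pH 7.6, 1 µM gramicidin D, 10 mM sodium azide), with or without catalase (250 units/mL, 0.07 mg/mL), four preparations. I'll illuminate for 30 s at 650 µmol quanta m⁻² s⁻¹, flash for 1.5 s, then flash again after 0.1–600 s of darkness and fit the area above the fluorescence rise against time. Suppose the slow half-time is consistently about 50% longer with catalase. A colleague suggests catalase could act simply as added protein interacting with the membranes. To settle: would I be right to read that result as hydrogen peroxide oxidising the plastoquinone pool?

I want the only difference between these samples to be peroxide removal, so I first need the catalase to work. The buffer contains 10 mM azide, a potent inhibitor of this haem enzyme that acts in roughly the micromolar to tens of micromolar range. Although both samples contain azide, its effect doesn't cancel, because it disables the treatment itself. I estimate that 250 units/mL would normally clear peroxide in seconds, but with roughly 99% inhibition or more, clearance would take minutes or longer. That is unlikely to account for a 50% longer half-time.

What about added protein? At 0.07 mg/mL, or about 0.3 µM, I would ordinarily doubt that a soluble protein could alter membrane kinetics so much. With the enzyme largely inactive, though, I can't dismiss it, or an additive in the catalase stock such as thymol. Neither is established by this result.

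So no, I would not read the slowing as evidence that peroxide oxidises the plastoquinone pool. I would repeat the comparison without azide, using desalted catalase, and confirm peroxide consumption in the actual assay mixture. I would also include matched albumin and inactivated catalase. Slowing with active catalase alone would support a role for peroxide, whereas slowing that persists with inhibited enzyme points to something else in the preparation.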